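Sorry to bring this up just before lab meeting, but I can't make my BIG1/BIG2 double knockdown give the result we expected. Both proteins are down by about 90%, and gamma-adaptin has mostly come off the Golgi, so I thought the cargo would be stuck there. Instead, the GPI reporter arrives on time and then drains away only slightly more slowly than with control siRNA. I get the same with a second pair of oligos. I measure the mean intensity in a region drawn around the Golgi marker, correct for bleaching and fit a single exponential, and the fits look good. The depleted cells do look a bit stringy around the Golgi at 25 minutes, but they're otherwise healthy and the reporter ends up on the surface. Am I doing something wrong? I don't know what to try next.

I doubt you're doing anything wrong. Two oligo pairs agree, and the loss of gamma-adaptin shows that the knockdown is functional. The stringiness is your best lead. Without BIG1/2, cargo can still drain through microtubule-dependent, apparently unsorted tubules, so Golgi decay understates the defect.

Test this by running control and depleted cells with and without 10 µM nocodazole, added four hours before release and kept in. Image for two hours, mask all the scattered stacks, check that controls still export, and fit from the peak. A larger depleted to control tau ratio in nocodazole supports a bypass, though it won't measure the BIGs' share of normal traffic. Expect a delay rather than a block, possibly because of residual protein.

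The strings could also be carriers that detach slowly, counting as exported once outside your region, or endosomal tubules, which BIG depletion can produce. To separate these, film control and depleted cells without drug at one or two frames per second for a few minutes, around 20 to 35 minutes after release. Do this live, as fixation breaks tubules. Score their length, how long they stay attached, and whether they detach or retract. Add fluorescent transferrin in another dish. Reporter-filled, transferrin-negative tubules rooted in the Golgi suggest carriers, whereas transferrin-positive ones suggest endosomes. In parallel, stain unpermeabilized cells on ice for the reporter's tag at 0, 20, 30, 45, 60 and 90 minutes, and normalize to total reporter. Eventual surface arrival can hide a substantial delay.

If attachment is prolonged and delivery is late, you have a case for a fission defect. Confirm either phenotype with siRNA-resistant rescue. For fuller inhibition, add 10 µM brefeldin A at release, with cycloheximide, in cells carrying resistant GBF1-M832L to prevent Golgi collapse. In nocodazole, export should stop, then resume after washout at 60 minutes. A degron is another fallback for residual protein.

Before lab meeting, pull a few matched 25-minute frames and, if there's time, replot integrated intensity in a larger region that includes the strings. You can fairly say that AP-1 recruitment is strongly reduced and bulk exit is only slightly slower, but tubules may be masking a larger defect.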